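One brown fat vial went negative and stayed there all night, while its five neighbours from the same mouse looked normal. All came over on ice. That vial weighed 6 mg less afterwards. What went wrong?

That vial almost certainly leaked, and evaporation pulled the signal negative. Water takes up about 2.4 J per mg as it evaporates, so 6 mg is roughly 14 J. Over 16 hours that averages about 250 µW of cooling, enough to swamp a small explant. Dead tissue would simply read near zero, and the five normal neighbours make the trip on ice an unlikely culprit.

The usual cause is a loose lid, or a bit of tissue, fat or medium on the sealing face. Next comes a nicked or flattened seal, then a damaged rim. Look under a magnifier, clean both faces and replace the seal. Condensation on a cold vial can also cause cooling, and weight loss if you first weighed it wet, but that trace should recover as the outside dries.

To confirm the repair, fill the vial with your usual volume of water, seal it, weigh it and run it overnight beside a good one. It should give a flat baseline and hold its weight to within a few tenths of a milligram. If the calorimeter is busy, a dry 37 °C oven will do for the weight test. Should it still lose weight, swap lids with the good vial and retire whichever part the leak follows.

Exclude this trace as a documented seal failure, since the leak rate is too uncertain to correct for. The other five are usable, provided their weights held. Next time, let the vials lose their chill, dry the rims and outsides before closing and weighing, and check the traces just after equilibration, while there may still be time to reseal one.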